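Antibody staining of resin sections is meant to show where particular sugars lie in plant cell walls. The high-salt buffer that suits one antibody family can make others label faintly, probably by weakening their binding. A plentiful sugar then looks scarce.

Buffers in Bacillus subtilis cultures are meant to steady the pH. Yet concentrated MES can suppress production of soap-like lipopeptides compared with MOPS at the same starting pH, possibly through MES itself or a contaminant. Choose MES for the acidic flasks, and acidity takes the blame.

In both cases, an abundant supporting ingredient depresses the result, and the loss is attributed to the thing being studied.

Exercise

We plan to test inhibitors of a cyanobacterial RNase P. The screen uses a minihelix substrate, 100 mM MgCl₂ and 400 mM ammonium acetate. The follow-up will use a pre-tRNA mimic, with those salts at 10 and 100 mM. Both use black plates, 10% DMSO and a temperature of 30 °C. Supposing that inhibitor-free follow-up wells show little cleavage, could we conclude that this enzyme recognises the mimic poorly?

Solution

One ingredient is abundant in every well and never varied. At such an excess, even feeble interactions can hinder a reaction, and no comparison between wells will reveal them. Here DMSO corresponds to the salt or MES, and the mimic risks being blamed as the sugar and the acidity were.

The conclusion would be premature. A bacterial RNase P can tolerate 30% DMSO with a minihelix in high magnesium and salt, yet only about 2% with a pre-tRNA mimic in lower concentrations of both. For the cyanobacterial enzyme, that is grounds for suspicion. Measure initial rates with the exact follow-up substrate and buffer at 0, 0.5, 1, 2, 5 and 10% DMSO. If the solvent is responsible, cleavage should recover as its concentration falls. In that case, concentrate the stocks, or dissolve fresh compound in PEG 200 and titrate that solvent too.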